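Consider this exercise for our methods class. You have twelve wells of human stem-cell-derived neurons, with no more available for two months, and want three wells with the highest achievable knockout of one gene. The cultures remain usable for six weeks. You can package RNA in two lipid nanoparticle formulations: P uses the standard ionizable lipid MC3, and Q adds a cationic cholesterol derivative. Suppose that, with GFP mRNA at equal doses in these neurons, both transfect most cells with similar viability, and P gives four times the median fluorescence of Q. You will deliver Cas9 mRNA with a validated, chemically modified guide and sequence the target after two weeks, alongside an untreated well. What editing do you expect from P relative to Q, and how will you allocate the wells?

The simple expectation is that P edits better because it gives four times the GFP. That measurement, however, reports expression from one short mRNA. Editing requires a much longer mRNA and a small guide to reach the same cytoplasm, with the guide surviving until Cas9 is made.

Differences in the fraction of cells reached or in toxicity are weak explanations for any reversal, since both formulations transfect most cells with similar viability. A poor guide is also unlikely, given its validation and chemical protection. Saturation remains possible: each cell has only two target alleles, so Q may already supply enough Cas9. Cargo dependence also survives. Added cationic lipid could change the packaging, retention or release of the guide differently from that of mRNA. If guide delivery limits editing, Q could win despite making less protein. That is a risk the GFP comparison cannot assess.

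A fourfold editing advantage is therefore not expected, and even the ranking is uncertain. Committing everything to P would be a gamble, while splitting all the wells immediately would waste the available time. Six weeks accommodates two successive two-week rounds. Sequencing consumes a well, so the three final cultures must be separate from those assayed. Indels are also known to accumulate slowly in nondividing neurons, which argues against shortening the comparison.

The first round should use five wells: two with P, two with Q and one untreated, with the actual Cas9 mRNA and guide at matched doses and ratios. Seven wells stay in reserve. At two weeks, the formulations are ranked by the fraction of frameshifted alleles, with P retained if they are indistinguishable.

The prediction, held with modest confidence, is broadly comparable editing, with a real chance that Q is better. Confidence in the staged allocation is much higher. Five reserved wells receive the winning formulation by week three, and two remain as untreated comparators. At week five, two of the treated wells are sequenced to estimate knockout, and the other three are the experimental cultures.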